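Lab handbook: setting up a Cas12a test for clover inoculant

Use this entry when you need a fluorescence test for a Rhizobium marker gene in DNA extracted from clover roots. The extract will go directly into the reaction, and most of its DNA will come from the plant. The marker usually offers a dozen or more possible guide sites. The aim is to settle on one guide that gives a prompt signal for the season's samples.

1. Prepare DNA from marker-free roots by the usual extraction. This is the background in which guides will be compared. With AsCas12a, random synthetic DNA slows some guides severalfold more than others, so a winner in clean buffer can lose once other DNA is present. Assume that root DNA can change the order too.

2. Shortlist four to six guides whose seeds, the first eight spacer bases, are purine-rich and low in GC. In synthetic background, purine-rich seeds are generally slowed less than pyrimidine-rich ones, and low GC seems to help. For plant genomic DNA this is an untested starting preference. Leave out strongly structured spacers.

3. Do not choose by counting near-matches in the clover genome. Guides differ in their slowdown even when decoy sites should be equally common.

4. Set up 15 µl reactions in 1× NEBuffer 3.1 with 60 nM Cas12a, 150 nM guide and 200 nM single-stranded DNA fluorophore-quencher reporter. Use 6.7 nM double-stranded marker, or the level expected in samples if that is much lower. Add guide and target last, and keep that order in routine work so that the ranking applies.

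5. Run each guide in triplicate with and without root DNA, using the amount that a real extract contributes. Include no-target wells for each condition, so that signal unrelated to the marker can be removed.

6. Read every minute for 16 hours at 37°C, which gives slow reactions time to develop. Subtract the controls and note the half-time, when each trace first exceeds half its maximum.

7. Divide the half-time with root DNA by the half-time without it. Record this slowdown to show how strongly the extract affects each guide.

8. Adopt the guide with the shortest half-time in root DNA, even if another has a smaller slowdown or leads in buffer, because that time determines how long the season's samples will take.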